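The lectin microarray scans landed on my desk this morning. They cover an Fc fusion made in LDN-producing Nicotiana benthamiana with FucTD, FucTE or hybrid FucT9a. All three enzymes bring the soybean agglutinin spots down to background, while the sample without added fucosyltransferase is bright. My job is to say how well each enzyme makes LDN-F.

These spots go dark when GalNAc is masked by fucose or missing altogether, so I cannot call this a tie. I expect mostly LDN-F from FucTD and FucTE, but limited LDN-F and considerable fucosylated terminal GlcNAc from FucT9a. That pattern rests on one carrier, so I will check ours. I will release glycans with PNGase A and compare mass spectra before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase treatment. Both products survive, with fucosylated GlcNAc 203 Da lighter. I will report each as its fraction of total glycan intensity after digestion.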